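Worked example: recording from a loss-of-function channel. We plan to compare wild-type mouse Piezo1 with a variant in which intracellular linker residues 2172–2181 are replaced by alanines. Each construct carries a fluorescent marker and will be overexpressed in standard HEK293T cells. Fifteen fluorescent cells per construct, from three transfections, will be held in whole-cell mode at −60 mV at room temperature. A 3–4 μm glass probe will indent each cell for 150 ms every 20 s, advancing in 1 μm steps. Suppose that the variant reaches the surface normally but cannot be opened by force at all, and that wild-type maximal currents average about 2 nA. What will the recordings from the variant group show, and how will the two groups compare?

Indentation raises membrane tension and opens Piezo1, letting cations flow inward at −60 mV. Whole-cell recording sums every open channel, including the small amount of native Piezo1 in HEK293T cells. Could that make a dead variant look partly functional? Native currents under this kind of poking usually range from undetectable to a few tens of picoamperes. Even a rough allowance of 50 pA is only 2.5% of 2 nA, and both groups share it. It would matter for distinguishing zero activity from a trace, but it cannot blur a loss of this size.

The variant cells will therefore give flat or nearly flat traces as the probe advances, with occasional tiny inward currents at deep indentations, much like untransfected cells. Wild-type cells will give rapidly activating inward currents that grow with depth to about 2 nA and inactivate over tens of milliseconds. With fifteen cells per construct, the groups will separate clearly, and the variant will show a near-complete loss of mechanically activated current.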